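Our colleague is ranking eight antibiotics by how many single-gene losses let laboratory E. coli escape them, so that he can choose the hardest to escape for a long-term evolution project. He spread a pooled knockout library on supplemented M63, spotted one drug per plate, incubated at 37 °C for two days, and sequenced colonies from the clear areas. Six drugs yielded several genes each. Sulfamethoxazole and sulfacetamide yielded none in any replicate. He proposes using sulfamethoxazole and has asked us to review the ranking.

The ranking cannot support that choice yet, because both zeros come from sulfonamides read at 48 hours. That is long enough for other classes under these conditions, but sulfonamide-resistant mutants can stay partly inhibited and take about a week to form colonies. Deletions of enzymes that divert folate pathway intermediates are among those that emerge late. Using one reading time looks fair, yet it makes these two drugs seem harder to escape than they are.

Agreement between replicates does not help, since all share the timing. Nor would checking growth without drug, because these mutants can grow normally there.

He should mark both entries as inconclusive and redo them as follows.

1. Spread about ten million cells per 10 cm plate and spot the drug. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). A band of about 200 mm² gives dozens per strain for 4,000 strains.

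2. Set up parent-only plates for the same duration, since spontaneous mutants and fading inhibition can also produce late colonies.

3. Photograph at 48 hours, keep the agar from drying, and score at seven days. This is the step that could overturn his choice. The minimum wait is unknown, but daily photographs will show when the excess over controls levels off.

4. Sequence up to about 48 colonies per plate, and count a gene only if at least two separate colonies carry its deletion.

5. Mix each candidate 1:500 with the parent, repeat the week-long assay, and test four zone colonies. Three or four matches strongly confirm it.

He can then rebuild the ranking from confirmed genes, keeping the two-day endpoint for the other six drugs. Any remaining zero should read "none detected under these conditions", because very small effects, essential genes and deletions affecting neighbouring genes can still be missed.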